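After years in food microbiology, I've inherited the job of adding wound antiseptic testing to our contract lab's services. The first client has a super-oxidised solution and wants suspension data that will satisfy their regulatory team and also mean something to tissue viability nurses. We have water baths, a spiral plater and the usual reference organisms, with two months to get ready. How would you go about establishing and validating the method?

I'd build the service on EN 13727 and add a simulated wound fluid version for the nurses. Buy the current edition and agree the market, claims and any accreditation requirement in writing first, since it isn't a wound-specific standard.

Use the specified Staphylococcus aureus, Pseudomonas aeruginosa and Enterococcus hirae strains at 20°C under clean and dirty conditions, with a 5 log target. Test at 80% plus two lower concentrations, including an inactive one, or use the 97% modification for ready-to-use products. One, five and fifteen minutes make useful contact times. Add EN 13624 for a Candida claim.

For the wound version, suspend the inoculum in casein/soy peptone broth and add albumin, giving a final 2 g/L peptone and 0.3 g/L albumin. Clean conditions overstate chlorine's kill in exudate, probably because exudate peptides consume it, while dirty conditions can understate it. This load only approximates 10% acute exudate, so check it against pooled exudate if possible. Try 10% and 50% serum at 32°C as further challenges, with saline and a polyhexanide irrigant as comparators.

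Spend the first fortnight on stocks and neutralisation, starting with 3 to 5 g/L sodium thiosulfate and running the standard's three validation controls for each organism. Polyhexanide needs its own neutraliser, usually based on polysorbate and lecithin. Use the next month for three independent runs with each of two analysts, leaving a fortnight for repeats and reporting. Stick to pour or spread plates, because spiral volumes are too small for low survivor counts.

Measure free chlorine and pH from a fresh bottle each test day. Warn the client early that these solutions often pass clean conditions and fail dirty ones, that the weakest may do nothing with peptone or exudate, and that biofilm claims need a separate model.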